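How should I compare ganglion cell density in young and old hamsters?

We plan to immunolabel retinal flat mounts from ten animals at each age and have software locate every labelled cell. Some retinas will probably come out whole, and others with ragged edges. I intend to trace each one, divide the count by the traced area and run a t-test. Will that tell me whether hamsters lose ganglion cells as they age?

Best answer: It could mislead you, because ragged mounts cover different parts of the retina. In rats, ganglion cells are sparse near the edge, and omitting the outer 30% of the area lifts mean density by nearly a fifth without any change in the cells. The benefit of matching regions is unproven in hamsters, but I would start there.

Mark the superior pole as you dissect, and centre every cell map on the optic disc. To close the relief cuts, sort the pixels into 1 µm rings around the disc, order each ring by angle from superior, and remove the empty pixels. Overlay the maps and keep only the area present in all twenty. Calculate each retina's density within that area, remembering that it tells you nothing about the rim.

Check that the retinas began the same size by plotting area against age and inspecting the ora serrata. If the smaller mounts have intact rims, use total counts or regions scaled to the disc-to-ora distance. Otherwise, run your test on the shared area and report whole-mount density beside it.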